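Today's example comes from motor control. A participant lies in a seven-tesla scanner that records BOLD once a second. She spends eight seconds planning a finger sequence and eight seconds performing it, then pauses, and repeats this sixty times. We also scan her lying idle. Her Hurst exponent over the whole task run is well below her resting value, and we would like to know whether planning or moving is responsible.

A quick analysis could tell you that neither is. You string the planning periods together, then the movement periods, and both exponents come out above the whole run, looking much like rest. But joining short, phase-locked pieces generally raises the exponent by itself. The reason is unsettled, and the rise may differ with this timing, so measure it.

For a fair comparison, put rest through the scissors too. Cut it into eight-second pieces, shuffle them, and join sixty, matching your two task series, which stay in trial order.

Now run detrended fluctuation analysis on all three. Subtract the mean, accumulate, remove a quadratic from each window, and find the root-mean-square residual at each window size. Average those curves across any repeat sessions. H is the log-log slope over small scales where all three are straight.

Then ask whether planning differs from moving, and either from chopped rest, in premotor cortex, in motor cortex, and so on. Individual regions can separate clearly while the global means nearly coincide. What separates them is short-scale structure, so claim nothing about long-range memory.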